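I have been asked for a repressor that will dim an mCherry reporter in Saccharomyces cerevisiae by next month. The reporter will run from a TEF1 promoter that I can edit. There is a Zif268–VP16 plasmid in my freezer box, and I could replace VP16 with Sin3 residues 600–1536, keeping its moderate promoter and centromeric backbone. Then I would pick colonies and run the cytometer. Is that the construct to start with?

That swap could cost me the month. Zif268 carrying this Sin3 fragment can leave colonies unpickable after a week, even with moderate expression and despite being fine with VP16. It probably represses genes needed for growth at unintended binding sites. Replacing Sin3 with Tup1 alone would risk the same defect. On TetR, both allow normal colonies, and Tup1 represses more completely, by over 100-fold on TEF1 with four tet operators. I'll add those four operators to my mCherry promoter and start with TetR–Tup1.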